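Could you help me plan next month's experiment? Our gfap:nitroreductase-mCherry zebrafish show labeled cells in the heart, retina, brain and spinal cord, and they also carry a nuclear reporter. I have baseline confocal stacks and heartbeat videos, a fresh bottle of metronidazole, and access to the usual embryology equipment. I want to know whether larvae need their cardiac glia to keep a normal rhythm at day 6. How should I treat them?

Inject the metronidazole into the caudal vein. A bath would also expose central glia, leaving any rhythm change ambiguous, whereas injection can deplete heart cells without detectable retinal loss. Averaged over the body, the dose looks too weak, but the vein delivers it to the heart before it disperses. What later enters nervous tissue may be too little to kill. That explanation is plausible but unmeasured.

Give drug or matched vehicle during days 3 to 5, remembering that cardiac glia appear around day 4. Pilot several doses, both once and daily, and keep the lowest exposure that depletes the heart.

On day 6, count nuclei and measure background-subtracted mCherry in heart and retina. For each, loss is 1 − treated mean / vehicle mean. Lower the dose if both fall.

Begin with about eight larvae per group. Evidence for sparing is thin, so size the retinal comparison as 16 × (standard deviation / smallest important difference)² per group, and inspect the brain and spinal cord too. Finally, confirm any rhythm change by laser ablation with its own control.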